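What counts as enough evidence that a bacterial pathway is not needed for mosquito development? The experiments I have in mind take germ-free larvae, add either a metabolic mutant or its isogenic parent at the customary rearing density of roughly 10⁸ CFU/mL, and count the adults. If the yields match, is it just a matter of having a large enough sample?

No, because a bigger sample only describes that dose more precisely. A dense inoculum appears to feed larvae with material the bacteria made in culture, which can conceal a pathway's contribution. Starting sparse forces the bacteria to grow from the larval diet.

Test both strains at about 10³ and 10⁸ CFU/mL in one experiment, using washed, plate-counted cells, identical rations and bacteria-free controls. The parent must work reliably at the lower dose, so titrate up if necessary. Follow singly housed first instars daily for 14 days, separating adults, stalled larvae and deaths. Five independent replicates are a reasonable start.

Also measure viable bacteria in the water over time and inside fourth instars. An adult deficit with normal counts suggests a metabolic role, which complementation should confirm. With low counts, it could just be poor growth or colonisation.

Fit a binomial `adult ~ strain * dose + (1 | replicate)` model and correct the within-dose comparisons. "Not needed" requires a low-dose confidence interval excluding meaningful loss, with dose and diet stated. The evidence for masking covers just one pathway in Aedes aegypti, so check yours directly.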